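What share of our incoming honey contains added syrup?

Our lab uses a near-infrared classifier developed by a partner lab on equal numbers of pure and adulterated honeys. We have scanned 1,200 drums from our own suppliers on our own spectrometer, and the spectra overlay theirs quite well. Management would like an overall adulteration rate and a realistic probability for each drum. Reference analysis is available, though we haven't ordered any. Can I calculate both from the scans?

Order the reference analysis, because the scans alone can't give a dependable rate. Your floral sources, moisture levels and spectrometer can all nudge the scores of perfectly pure honey. Estimators that need no labels, such as expectation-maximisation or correcting the flagged fraction for sensitivity and specificity, assume those nudges are zero and inflate them into apparent changes in adulteration. Spectra that overlay well are too weak an assurance. The plain mean probability is pulled towards your partner's 50%.

Draw drums at random, including unflagged ones. For a 95% margin d at an expected rate r, send 3.84r(1 − r)/d² samples, or about 140 for 10% ± 5 points. Report the confirmed fraction as your rate.

Because training was balanced, you then just multiply each drum's odds by r/(1 − r), using the measured r. Plot predicted against confirmed outcomes, preferably on separate drums, since even the right rate can leave probabilities wrong. If it does, recalibrate or retrain on your own samples. Set your own rejection cutoff, and sample again next harvest.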